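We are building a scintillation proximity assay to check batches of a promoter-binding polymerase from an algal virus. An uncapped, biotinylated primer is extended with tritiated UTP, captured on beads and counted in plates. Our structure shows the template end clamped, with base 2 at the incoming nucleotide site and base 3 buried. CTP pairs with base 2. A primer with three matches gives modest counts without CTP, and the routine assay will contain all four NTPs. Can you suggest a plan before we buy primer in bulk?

Switch to two matches, so that the primer ends opposite the base in the incoming nucleotide site. A third match can seat it poorly, allowing some counts until CTP arrives and probably outcompetes it. Bead capture does not change this. The evidence is limited, so first compare both primers without CTP and with all four NTPs, and reject one whose counts collapse. Unprimed RNA lacks biotin and may never form anyway, so blank no-primer wells cannot exclude competition. Confirm on a gel that CTP lengthens the product, then order.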